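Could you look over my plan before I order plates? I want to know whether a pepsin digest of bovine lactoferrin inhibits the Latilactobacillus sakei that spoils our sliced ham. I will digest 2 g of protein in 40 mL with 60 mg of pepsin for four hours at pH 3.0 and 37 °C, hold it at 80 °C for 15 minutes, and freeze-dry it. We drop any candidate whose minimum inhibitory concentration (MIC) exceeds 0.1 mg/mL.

An MIC from this protocol could make you drop a good candidate, because the 80 °C hold can leave the digest roughly twentyfold weaker. Lactoferricin tolerates heat, but your crude mixture may contain little of it and owe its activity to other components.

Keep your digestion conditions and change the ending. Gradually stir in 1 M NaOH until the pH stays at 8.0, which inactivates pepsin without heating. Freeze-dry the whole hydrolysate and test it unfractionated, beside undigested lactoferrin and a salt-matched enzyme blank. Express doses as starting protein and use one inhibition endpoint throughout. Run SDS-PAGE too, since leftover lactoferrin is itself antibacterial.

The evidence for the heat loss is narrow, so measure it with your isolate. Split several independent digests, stop one half of each by heat and the other by pH, and match the final pH and salt. If the heated MIC is consistently at least four times the unheated MIC, the loss is probably real. Apply your cut-off to the unheated material, then confirm that it works in ham.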